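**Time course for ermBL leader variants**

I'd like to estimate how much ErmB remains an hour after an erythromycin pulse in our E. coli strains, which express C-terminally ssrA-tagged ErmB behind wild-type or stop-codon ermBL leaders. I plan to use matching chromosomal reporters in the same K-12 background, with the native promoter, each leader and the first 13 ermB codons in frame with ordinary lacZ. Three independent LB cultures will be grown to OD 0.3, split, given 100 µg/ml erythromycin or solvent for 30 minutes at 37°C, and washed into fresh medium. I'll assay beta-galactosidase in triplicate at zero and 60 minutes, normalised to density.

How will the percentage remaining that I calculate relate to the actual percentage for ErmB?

Your fusion reports transcription and leader-controlled translation, but the protein it makes is ordinary beta-galactosidase, which is stable for hours in E. coli. Once induction stops, its activity per unit of density falls mainly through dilution by growth. Your ErmB carries a C-terminal ssrA tag, which sends it to ClpXP and ClpAP, typically giving a half-life of minutes with the native tag. The reporter lacks that tag, so it shares ErmB's induction but not its destruction.

**Your calculated percentage will therefore substantially overestimate the ErmB remaining from the pulse.** As a rough illustration, one or two doublings after washout would leave 25–50% of the normalised LacZ activity, and slow recovery from erythromycin would leave more. With a ten-minute degradation half-life, ErmB would fall a further 64-fold, to under 1% of its starting level. Continued basal synthesis or residual intracellular drug would raise that floor, and a weakened tag variant would narrow the gap, so there is no fixed conversion factor.

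If a stop-codon leader abolishes induction, both proteins may stay near their basal levels. A value near 100% would then mean that there was no induced pool to lose.

Keep the fusions for comparing induction between leaders. To measure persistence, run quantitative immunoblots or targeted mass spectrometry on the actual ErmB strains at about 0, 5, 10, 20 and 60 minutes, placing any added epitope so that the ssrA tag remains at the extreme C terminus.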